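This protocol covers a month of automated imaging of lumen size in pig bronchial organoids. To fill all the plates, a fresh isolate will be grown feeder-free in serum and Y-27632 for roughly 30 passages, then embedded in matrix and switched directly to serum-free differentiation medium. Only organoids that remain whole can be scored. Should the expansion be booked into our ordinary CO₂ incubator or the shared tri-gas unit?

The expansion belongs in the tri-gas unit. After this many passages at ambient oxygen, pig airway cells can look normal and form organoids that later fall apart, leaving little to score. Neither low oxygen nor Y-27632 rescues them during differentiation, so the choice must be made beforehand. Initial organoid counts would miss the defect, and our quality criterion will therefore be survival of untreated organoids through the last image. We will expand at 2% O₂ from isolation, then differentiate at ambient oxygen, with 10 µM Y-27632 in both stages.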